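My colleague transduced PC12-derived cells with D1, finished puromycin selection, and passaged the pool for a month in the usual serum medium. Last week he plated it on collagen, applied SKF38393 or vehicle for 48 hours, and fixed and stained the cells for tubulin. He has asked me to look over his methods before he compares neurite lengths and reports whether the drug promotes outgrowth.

Neurites in these images record all the stimulation the cells have received, including any they supplied themselves. PC12-derived cells store and release dopamine, which appears to activate the introduced receptor. A month of passaging after selection will not have stopped that. His vehicle group is therefore probably stimulated already, and a small difference would not establish that the drug is inactive.

I would restart, keeping 10 µM haloperidol on the cells from transduction through plating to block the receptor. The next day he should wash it away carefully, since residue would oppose his agonist. Both groups then need 10 µM reserpine until fixation, to empty dopamine stores that would otherwise restart growth. After 48–72 hours, the drug effect is neurite length per cell under reserpine with SKF38393, less that under reserpine with vehicle.

He should add reserpine wells with 10 µM SKF81297 to show that the cells can still respond. Because this approach rests on one engineered line, he should also gauge his own background by comparing untreated D1 and parental cells.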